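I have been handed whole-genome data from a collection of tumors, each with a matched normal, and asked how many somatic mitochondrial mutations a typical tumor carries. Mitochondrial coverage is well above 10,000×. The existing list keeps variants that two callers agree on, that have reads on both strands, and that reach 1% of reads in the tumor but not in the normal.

Before counting, I need to settle that cutoff. Depth reduces sampling noise, but a systematic error can fool both callers, appear on both strands and fall just short in the normal. A pile-up near 1% could mean severalfold overcounting.

I will plot substitution spectra at 1–2%, 2–3% and 3–5% against calls above 5%, which should be mostly heavy-strand C>T and light-strand T>C. Extra transversions, especially T>G, or weaker strand bias would point to artifacts. I will count above 5% unless every added bin matches, and report abnormal bins as unresolved.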